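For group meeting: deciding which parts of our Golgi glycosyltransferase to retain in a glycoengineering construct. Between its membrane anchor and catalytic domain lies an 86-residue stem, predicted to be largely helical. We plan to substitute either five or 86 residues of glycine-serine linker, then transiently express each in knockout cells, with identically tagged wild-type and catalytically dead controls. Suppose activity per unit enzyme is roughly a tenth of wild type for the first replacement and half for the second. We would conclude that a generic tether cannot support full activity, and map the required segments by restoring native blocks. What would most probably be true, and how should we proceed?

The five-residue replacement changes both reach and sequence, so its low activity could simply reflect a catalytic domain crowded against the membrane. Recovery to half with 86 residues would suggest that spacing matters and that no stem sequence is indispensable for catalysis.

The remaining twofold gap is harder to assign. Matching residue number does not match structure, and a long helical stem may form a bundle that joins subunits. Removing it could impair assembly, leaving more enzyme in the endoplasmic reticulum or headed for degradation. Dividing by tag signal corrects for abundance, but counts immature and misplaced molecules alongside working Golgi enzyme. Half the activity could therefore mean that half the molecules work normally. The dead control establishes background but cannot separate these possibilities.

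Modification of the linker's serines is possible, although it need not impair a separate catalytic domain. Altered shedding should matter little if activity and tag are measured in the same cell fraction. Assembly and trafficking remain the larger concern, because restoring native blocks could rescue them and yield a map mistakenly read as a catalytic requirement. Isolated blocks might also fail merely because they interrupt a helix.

Could the long linker itself be causing the defect? An 86-residue helix spans about 13 nanometers, which an extended flexible chain can cover with roughly 37 residues. That is only a crude comparison of maximum reach, but it shows that the design jumps from almost no tether to one with a great deal of slack.

The consequence cannot be calculated and has instead been observed experimentally. Both very short and count-matched linkers can leave an enzyme underactive and largely in the reticulum, while one about half the native count restores full activity. Misfolding is a suggested cause, and the evidence is too narrow to fix an optimum. Still, the native stem may well be unnecessary for activity. Localizing just the two planned constructs would not settle this, since retention of both would look like loss of a native trafficking signal.

Before restoring any blocks, compare glycine-serine linkers of 5, about 45 and 86 residues with wild type, measuring normalized activity and cellular glycosylation. Interpret the best performer, and try neighboring lengths if it falls short. A single full rescue would overturn the claim that a generic tether cannot work.

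Because an active replacement can still turn over much faster, run a cycloheximide chase on the winner before adopting it for glycoengineering.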